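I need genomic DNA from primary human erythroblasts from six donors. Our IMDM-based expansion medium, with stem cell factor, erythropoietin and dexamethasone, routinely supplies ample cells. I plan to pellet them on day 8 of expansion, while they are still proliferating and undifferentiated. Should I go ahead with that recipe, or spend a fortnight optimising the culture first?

Relying on one inherited recipe does invite a question, since a component that is never varied can restrict every culture without showing itself. Erythroblasts in IMDM are a known example. During terminal differentiation, that base gives roughly 20–30% enucleation on day 8, even with 10% plasma. Human plasma-like medium with erythropoietin, holo-transferrin and 2% serum gives over 50%, for reasons still unknown.

To suffer that loss, however, cells must be undergoing terminal differentiation. Your day 8 is a day of expansion, and you will collect the cells before that stage begins. You want their nuclei, and your medium already provides enough. No benefit of changing the base has been established for expansion.

Go ahead with your IMDM recipe, feed as usual, and pellet the cells for extraction as planned.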